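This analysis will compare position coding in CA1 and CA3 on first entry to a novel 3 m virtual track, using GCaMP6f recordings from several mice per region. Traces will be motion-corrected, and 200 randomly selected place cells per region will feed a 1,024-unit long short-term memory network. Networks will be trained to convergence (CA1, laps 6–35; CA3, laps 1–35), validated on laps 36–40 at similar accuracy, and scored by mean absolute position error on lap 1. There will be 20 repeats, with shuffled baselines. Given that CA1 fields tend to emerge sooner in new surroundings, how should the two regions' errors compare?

On first entry to the track, some CA1 cells already fire where their fields will remain, while many eventual CA3 place cells are still silent or poorly tuned. Over the following minutes both maps settle. A decoder trained only on the settled maps should therefore read lap 1 better from CA1.

The two decoders do not face that same task, however. The CA1 network learns from laps 6–35 and must generalise to an early state it has never seen. The CA3 network learns from laps 1–35, so it has already been given the exact test activity together with the correct positions. Lap 1 is only about 3% of that training set, but a 1,024-unit network trained to convergence has ample capacity to memorise it, even from untuned activity. Similar accuracy on laps 36–40 cannot expose this, because those laps are held out for both regions, and shuffled baselines do not remove the advantage.

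Architecture and tuning could also favour one region, but a shared network design with similar validation accuracy makes that a minor concern beside the overlap.

As planned, CA3 will probably show first-lap error as low as or lower than CA1's, masking or reversing the expected difference, because a training error is being compared with a test error. Both networks should be trained on laps 6–35, validated on laps 36–40 and tested on the untouched first lap. With that correction, CA1 should have the lower error.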